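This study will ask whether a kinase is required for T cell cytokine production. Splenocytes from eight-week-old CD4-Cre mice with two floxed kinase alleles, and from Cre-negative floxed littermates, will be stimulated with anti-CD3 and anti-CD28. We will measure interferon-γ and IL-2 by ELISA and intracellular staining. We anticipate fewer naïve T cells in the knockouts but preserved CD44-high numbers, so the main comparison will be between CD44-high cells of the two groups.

The CD44-high compartment of a CD4-Cre knockout that loses naïve cells can consist largely of undeleted cells, even in young animals. Matching on CD44 could therefore compare kinase-expressing cells in both groups and make the kinase look dispensable.

Before analyzing cytokines, we will sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of both CD4 and CD8 lineages from an unstimulated portion of each spleen. Each fraction will undergo genomic PCR for the floxed and deleted alleles.

For mixed fractions, our first approach will be qPCR of the floxed exon, normalized to an unaffected locus and Cre-negative floxed cells, giving r = 2^(−ΔΔCt). Between r and min(2r, 1) of the cells carry an intact copy, and we will subtract that range from the counts. Their cytokine output will be labeled as that of a mixed population unless validated kinase staining identifies the deficient cells.

Takeover by undeleted cells will be reported as a failure of mutants to persist or compete. Conclusions about the kinase's role in cytokine production will rest on cells with confirmed deletion.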